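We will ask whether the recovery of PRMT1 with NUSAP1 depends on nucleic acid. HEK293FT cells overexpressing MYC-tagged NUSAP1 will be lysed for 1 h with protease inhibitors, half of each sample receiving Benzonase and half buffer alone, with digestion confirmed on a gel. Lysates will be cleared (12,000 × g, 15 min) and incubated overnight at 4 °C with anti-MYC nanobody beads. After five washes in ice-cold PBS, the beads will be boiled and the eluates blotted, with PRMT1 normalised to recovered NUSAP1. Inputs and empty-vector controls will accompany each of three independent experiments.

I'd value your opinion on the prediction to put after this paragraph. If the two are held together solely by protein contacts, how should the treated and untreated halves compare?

The two halves should give about the same amount of PRMT1 per unit of recovered NUSAP1, so the treated-to-untreated ratio should be close to one across the three experiments.

Benzonase degrades DNA and RNA while leaving proteins intact. If nucleic acid tethers PRMT1 to NUSAP1, digestion should release it to be lost in the washes. If protein contacts alone hold them together, the enzyme has no link to cut. Digestion may free additional NUSAP1 from chromatin and change the amount of bait recovered, but your inputs will reveal that, and normalising to recovered NUSAP1 allows for it.

Could the MYC tag affect the comparison by changing what NUSAP1 binds? Both halves come from the same sample and contain the same tagged protein, so any such effect is shared. To create a difference, the tag would have to make PRMT1 recovery depend on nucleic acid, and a short, acidic epitope is a poor candidate for binding DNA or RNA. It gives no reason to alter the prediction.

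The controls suit the question. The gel confirms that the enzyme worked, which makes an unchanged signal informative, and the empty-vector samples show how much PRMT1 sticks to the beads without bait. The prediction is the same whether the two proteins touch directly or through a third protein.

I would add the following: "If the association is mediated solely by protein contacts, PRMT1 recovery, normalised to recovered NUSAP1, will be similar in Benzonase-treated and untreated samples, and above the empty-vector background in both. A reproducible decrease after digestion would instead indicate that nucleic acid contributes to the association."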